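Stripe assays are meant to reveal whether embryonic neurons respond to a guidance protein laid down in bands. At a concentration that drives one population off the bands, another can remain evenly spread. With fivefold more protein, it collects on them. The lower dose probably signals too weakly to stop its migration.

Selective extraction is meant to locate proteins within malaria parasites. After drug treatment, detergent washes out the cytosol and spares the organelles. But a dose sufficient for the customary marker leaves some other cytosolic proteins behind, for reasons not understood, and they are taken for organelle residents.

Both methods invite a yes-or-no verdict that really depends on how hard the system was pushed.

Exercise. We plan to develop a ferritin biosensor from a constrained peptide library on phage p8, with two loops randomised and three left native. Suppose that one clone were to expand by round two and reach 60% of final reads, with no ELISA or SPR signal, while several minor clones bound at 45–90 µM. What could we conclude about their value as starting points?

Solution. The minor clones resemble the repelled neurons and the readily extracted marker, since they respond under the conditions offered. The dominant clone might respond only to a stronger test, which repeated multivalent selection probably supplies. Its negatives show merely that any binding is below detection. Nor does abundance prove binding, because a growth advantage could explain it.

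We could not yet rank the parents. Experience with these peptides, though scant, shows that an unmeasurable starter can finish ahead of the best measured one.

Retain the dominant clone provisionally, together with the 45 µM binder. Look for competition between its phage and that peptide. Make NNK substitutions one non-cysteine position at a time, and compare frequencies before and after two pannings, including a ferritin-free control. Target-dependent preferences in native loops would suggest additional contacts. If the clone holds up, fully randomise those loops in separate p8 libraries, leaving the selected loops alone, and then try about ten improved descendants on p3.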